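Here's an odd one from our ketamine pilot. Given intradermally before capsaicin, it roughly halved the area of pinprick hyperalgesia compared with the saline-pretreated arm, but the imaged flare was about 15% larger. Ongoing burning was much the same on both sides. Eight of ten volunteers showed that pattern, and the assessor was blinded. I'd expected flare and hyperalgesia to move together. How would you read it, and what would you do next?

I'd read this as a plausible reduction in hyperalgesia with the axon reflex intact. The two needn't move together, because flare reflects peptide release from peripheral C fibres, whereas secondary pinprick hyperalgesia mainly reflects central amplification of A fibre input. Preserved burning and flare argue against a simple local anaesthetic block.

I'd put much more weight on the halving than on the flare increase. A 15% larger area is only about 7% in radius, which could come from ketamine's own irritant or vascular effects nudging pixels over threshold. Even saline produces a few square centimetres of imaged flare, and a drug can add to that without itch or a wheal. This varies between drugs and labs, so check ketamine alone before concluding that it enhances the capsaicin response. Eight of ten is encouraging, but look at the paired differences and confidence intervals, particularly as local ketamine's effect on hyperalgesia is inconsistent.

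Ketamine may be acting locally, through NMDA receptors or other targets, on input that drives sensitisation but is poorly captured by burning ratings. It could also be dulling pinprick directly, if you tested within the infiltrated skin. A central effect after absorption matters mainly if the arms were tested at different times, since it should otherwise affect both. Check treatment order, and whether stinging or light-headedness unblinded volunteers.

Next I'd run a randomised, double-blind crossover with three sessions at least a week apart: ketamine at the capsaicin site, the same dose in the opposite arm, and saline only. Inject both arms each time, matching volume, pH and tonicity. Keep your pilot doses, make hyperalgesia area the primary outcome and power for a smaller effect, since pilots tend to overestimate. Image and test pinprick before and after pretreatment, then at about 15, 30 and 60 minutes after capsaicin, rating burning throughout. On a separate visit, image ketamine and saline without capsaicin at the same delays. A similar excess area there could explain your larger flare, though overlapping flares needn't add exactly.

Benefit only from ketamine at the capsaicin site would support a local action, while equal benefit from either arm would point to a systemic one. Flux or numbness beyond that at the saline site before capsaicin would expose direct drug effects. If the action is local, try giving ketamine after hyperalgesia is established, to see whether it affects maintenance as well as induction.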